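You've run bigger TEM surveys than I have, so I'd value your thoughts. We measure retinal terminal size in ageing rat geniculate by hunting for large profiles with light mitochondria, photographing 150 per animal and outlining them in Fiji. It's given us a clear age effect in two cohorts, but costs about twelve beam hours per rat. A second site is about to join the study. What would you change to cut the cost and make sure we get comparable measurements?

I'd replace the hunting with systematic random sampling before the second site starts. Choosing profiles for being large selects on your outcome, and each operator will draw that line differently. Ageing can also alter mitochondria, so your effect could be inflated or understated, even though it replicated.

From a random start, acquire fields on a fixed grid in the same geniculate region, at about 2 to 4 nm per pixel. Automating this with SerialEM moves the searching off the microscope. Measure every terminal admitted by an unbiased counting frame, using round vesicles, pale mitochondria and asymmetric contacts, with no size threshold. Exclude any that receive a synapse, as these are probably interneuron dendritic terminals (F2 boutons), which can also be large with pale mitochondria. Sections still favour larger terminals, so report profile area, or use a disector subset for true size.

Try 50 to 75 profiles per rat across three blocks, checking that number against pilot variance, since extra animals usually help more than extra profiles. Validate identification with an eye-injected tracer in a few young and old rats, and call the profiles putatively retinal until then. F2 boutons don't look retinal in every preparation, so follow some unlabelled pale profiles through serial sections to check yours.

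Both sites should share a fixation protocol, calibrate with a grating replica, handle every age group and score a common image set blind. First, though, rerun about four young and four old rats from existing blocks. That will show the time saved and whether the effect looks similar under the new sampling.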